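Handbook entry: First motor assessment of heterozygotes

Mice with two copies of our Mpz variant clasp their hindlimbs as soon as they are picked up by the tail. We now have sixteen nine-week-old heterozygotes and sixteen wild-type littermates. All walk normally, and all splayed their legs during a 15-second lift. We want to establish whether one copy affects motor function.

Scoring that brief lift as negative is customary, but mildly neuropathic mice may stay spread for two minutes before gradually closing.

1. With ethical approval, film one unbroken six-minute tail suspension, stopping for distress. Rests might hide the narrowing.
2. Measure the angle between the hindlimbs at 1–2 and 4–5 minutes, blind to genotype, because clasping scores can miss partial closure.
3. Compare late angles with those of wild-type littermates, which should mostly remain spread, before recording a negative.
4. Plot every minute too, since these timings rest on limited evidence.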